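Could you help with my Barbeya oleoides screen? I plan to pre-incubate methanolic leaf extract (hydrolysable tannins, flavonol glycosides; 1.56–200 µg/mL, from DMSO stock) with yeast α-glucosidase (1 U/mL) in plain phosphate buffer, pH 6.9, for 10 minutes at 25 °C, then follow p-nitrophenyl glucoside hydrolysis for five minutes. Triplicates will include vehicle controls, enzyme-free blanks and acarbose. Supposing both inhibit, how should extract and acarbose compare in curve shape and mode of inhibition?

Let's start with the amounts. At roughly 10–100 U/mg, our enzyme solution holds 10–100 µg/mL protein before mixing. If tannins make up a fifth of the extract, we add about 0.3–40 µg/mL. We therefore pass through comparable masses of tannin and protein, with ten minutes for binding and no carrier protein or detergent to interfere. That is ample for tannin complexes or aggregates to capture the enzyme. Neither our blanks nor acarbose would reveal this.

Next we check the clock. A final 1 U/mL nominally releases 1 mM product per minute, perhaps half that at 25 °C, while roughly 0.3 mM already gives an absorbance of two over 1 cm. Unless mixing dilutes the enzyme substantially, controls will saturate early, so we should reduce it until rates are linear.

We should therefore expect different curves. Acarbose should be competitive, with a Hill slope near one, but it inhibits the yeast enzyme weakly and may not reach 50% by 200 µg/mL. The extract will probably look much more potent, with a steeper curve and apparently mixed or noncompetitive kinetics, most likely because it removes active enzyme nonspecifically. Before assigning a binding mode, we repeat with 0.01% Triton X-100, separately with 0.1–1 mg/mL BSA, and at several enzyme concentrations. Each addition, including extra enzyme, should weaken the extract if it acts by sequestration, while barely shifting acarbose.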